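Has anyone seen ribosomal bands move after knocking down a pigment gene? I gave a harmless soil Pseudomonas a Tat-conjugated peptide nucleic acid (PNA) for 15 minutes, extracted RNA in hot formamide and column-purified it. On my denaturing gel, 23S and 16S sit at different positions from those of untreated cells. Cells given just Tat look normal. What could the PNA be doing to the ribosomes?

Possibly nothing. Hot formamide can shift rRNA bands from Tat-PNA-treated cells even after purification. Tat alone misses the effect, so you must check your extraction with each whole conjugate.

Treat fresh cultures with targeting and scrambled Tat-PNA. Lyse half of each your way and half with lysozyme (0.5 mg/mL in TE, pH 8.0, 5 minutes, room temperature). Keep the columns and gel loading identical, and include untreated RNA. If both conjugates shift the bands only with formamide, blame the extraction and switch. This is known from only one Salmonella strain, so confirm it in yours.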